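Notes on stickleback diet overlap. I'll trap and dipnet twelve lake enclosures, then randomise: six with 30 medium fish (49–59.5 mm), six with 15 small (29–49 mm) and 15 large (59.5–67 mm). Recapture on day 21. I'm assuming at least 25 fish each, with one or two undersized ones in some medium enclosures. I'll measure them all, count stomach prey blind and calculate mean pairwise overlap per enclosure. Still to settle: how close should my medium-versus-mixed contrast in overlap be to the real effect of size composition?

Your contrast depends on whether anything besides the intended sizes shifts overlap more in one treatment than the other. The undersized fish are the obvious candidate, because they add variation to the medium enclosures and so won't cancel. One stray among 25 fish takes part in 8% of pairs, and two take part in about 16%. If half the medium enclosures have them, that is roughly 6% of pairs across the treatment, whereas about 52% of pairs in a mixed enclosure compare small with large.

Even if a stray differed from a medium fish as much as small fish differ from large ones, you would lose only about a tenth of the contrast. The actual size gap is smaller, so the loss should be too. Masking the effect would take several strays in most enclosures, well beyond what you expect.

I also considered the number of prey per stomach. Sparse stomachs make fish look more different than they are, and that bias cancels only if the treatments have comparable counts. Small fish hold less food, but they also tend to eat smaller items, so their counts needn't be lower, and the mixed treatment includes large fish too. It would take a marked excess of nearly empty stomachs in one treatment to matter, and nothing here suggests that. You can check it by resampling your counts to a common number of prey. Unequal numbers of recaptured fish affect the precision of a pairwise mean without biasing it in themselves.

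I would expect your contrast to be close to the real effect, apart from ordinary sampling error among six enclosures per treatment, with the strays shrinking it by roughly 5 to 10% at most. Keep all fish in the main analysis, report the realised size spread, and recalculate without the strays as a check. The conclusion is unlikely to move.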